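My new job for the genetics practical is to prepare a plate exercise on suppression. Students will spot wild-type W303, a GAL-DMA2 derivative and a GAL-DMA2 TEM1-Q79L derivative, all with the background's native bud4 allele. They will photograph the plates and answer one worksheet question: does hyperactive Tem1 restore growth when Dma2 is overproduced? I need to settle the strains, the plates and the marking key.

Does the bud4 allele matter for this class? It would if we were claiming complete rescue of cytokinesis. TEM1-Q79L fully restores division by cytometry in these truncated strains and not in repaired ones, which is why movies and DNA profiles have to come from the same strain. But the worksheet asks only about growth, and growth is restored with either allele. The existing strains and an ordinary spot test will answer it.

I'll grow all three in raffinose and adjust them to equal optical density. Each pair of students will make tenfold serial dilutions and spot equal volumes on glucose and galactose plates, then incubate them at 30 °C for two to three days. Glucose will show whether loading was comparable. On galactose, they will compare the suppressed strain with GAL-DMA2 alone, using wild type as the reference.

I'll order the two kinds of plates and give full marks for concluding, from better growth of the double mutant on galactose, that TEM1-Q79L suppresses the growth defect.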